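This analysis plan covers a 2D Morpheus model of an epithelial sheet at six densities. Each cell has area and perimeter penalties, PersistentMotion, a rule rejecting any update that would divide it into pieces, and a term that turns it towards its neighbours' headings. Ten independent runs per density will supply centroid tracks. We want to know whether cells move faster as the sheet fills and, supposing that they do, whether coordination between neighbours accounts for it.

A rise in speed with density calls for a repeat series when it comes from 2D PersistentMotion cells that are free to become disconnected, because enforcing connectivity reverses that model's trend. Our cells are already held in one piece by the update rule in every run. Any speed-up will thus have been obtained with connectivity enforced, and it needs no rerun. The analysis will proceed directly.

1. We will remove the equilibration period from each run and unwrap any tracks that cross a periodic boundary.

2. We will divide centroid displacements over 50 Monte Carlo steps by that interval to obtain speeds. These will be averaged within each run, and the run means will be plotted against density. Runs are the replicates, since cells in one sheet influence each other.

3. We will calculate the directional autocorrelation as the mean cosine of the angle between a cell's directions of travel a lag τ apart. We will fit φ·exp(−τ/τp), with amplitude φ, leaving out lag zero. Each fit will be inspected before its persistence time τp is recorded.

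4. We will measure local alignment as the mean cosine of the angle between the velocities of touching cells. Visible streams will not count as validation, since they also form in models whose density dependence is wrong.

5. We will test the role of coordination by setting the neighbour-turning strength to zero at the same six densities, keeping all other terms as they are.

6. We will report the speed and persistence curves as results of the model. If a speed-up weakens or disappears without neighbour turning, we will conclude that alignment contributes to it. If it is unchanged, we will keep the speed-up and examine the other interactions between cells for its cause.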